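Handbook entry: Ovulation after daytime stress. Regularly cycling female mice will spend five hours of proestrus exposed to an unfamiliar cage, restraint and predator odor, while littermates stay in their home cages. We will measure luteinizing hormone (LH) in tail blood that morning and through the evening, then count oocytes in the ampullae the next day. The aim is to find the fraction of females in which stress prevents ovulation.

A stressed mouse with flat evening LH and empty ampullae occasionally has oocytes further down the oviduct, although most have none. This has been seen in very few animals of one strain.

1. Remove both oviducts, with ovary and a little uterus, about 16 to 17 hours after the expected LH peak. This keeps the full length available.
2. Confirm that the littermates have cumulus-enclosed oocytes in swollen ampullae, which checks your collection time.
3. Puncture swollen ampullae in buffered saline and count the oocytes.
4. Wherever an ampulla is unswollen or empty, tease open the entire oviduct with fine needles. Stopping at the ampulla would score a mouse with lower oocytes as blocked. Record number and position, and flag damage.
5. Score the surge separately, because LH and oocytes can disagree.
6. List oocytes beyond the ampulla as their own class, with timing unconfirmed. The cause is unknown, and either early ovulation or faster transport could explain them.
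7. Repeat the search in every cohort, since whole cohorts can lack such mice. Enter "no ovulation detected by collection" only when both oviducts are empty throughout.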